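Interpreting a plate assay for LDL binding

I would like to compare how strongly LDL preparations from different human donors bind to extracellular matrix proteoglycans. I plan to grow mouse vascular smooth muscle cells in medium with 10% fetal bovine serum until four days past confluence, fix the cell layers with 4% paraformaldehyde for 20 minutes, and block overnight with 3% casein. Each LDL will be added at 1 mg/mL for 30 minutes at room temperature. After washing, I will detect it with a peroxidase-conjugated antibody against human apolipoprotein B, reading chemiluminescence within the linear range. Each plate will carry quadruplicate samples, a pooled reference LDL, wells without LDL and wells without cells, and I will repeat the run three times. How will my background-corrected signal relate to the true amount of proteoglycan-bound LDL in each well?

Let's ask what a sample well contains that our blanks don't. It has LDL together with cells, so binding to LDL receptors would survive subtraction. Is that large? Dense, serum-fed cells downregulate those receptors, and fixation stops uptake and recycling and probably damages binding. Surviving receptors saturate at tens of micrograms per millilitre, while at 1 mg/mL the abundant, weaker matrix sites keep filling. We therefore expect a minor contribution.

Binding to other matrix components also survives subtraction, and the pooled reference won't cancel it. It could compress donor differences, but would have to be both substantial and donor-dependent to reorder them. A chondroitinase and heparinase digestion would size that share.

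Does each donor's LDL give the same light per particle? Each particle carries one apoB-100, so we expect approximately that, provided we load equal apoB and the antibody doesn't target a polymorphic epitope.

So the corrected signal should be roughly proportional to the proteoglycan-bound LDL remaining after washing, with a probably modest addition from other sites. We can express it relative to the pooled reference and compare donors as planned. It is a relative measure of retained particles, and does not give an absolute mass or an affinity constant.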